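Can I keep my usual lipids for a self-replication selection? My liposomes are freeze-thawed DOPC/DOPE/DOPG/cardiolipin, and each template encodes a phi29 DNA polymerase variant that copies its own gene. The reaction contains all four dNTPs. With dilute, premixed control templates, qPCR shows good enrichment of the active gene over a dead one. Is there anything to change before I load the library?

Keep your lipids and go ahead. The membrane becomes a concern when the selected enzyme makes a small molecule needed for replication, such as a nucleotide, which can escape and feed inactive neighbors. That calls for about 30 mol% cholesterol and a mixing test with separately prepared active and inactive liposomes.

You supply all four dNTPs, however. What distinguishes your variants is the polymerase itself, a large protein that stays with its template. Load the library at the DNA concentration that worked for your controls, keep DNase outside, and follow enrichment over several rounds.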